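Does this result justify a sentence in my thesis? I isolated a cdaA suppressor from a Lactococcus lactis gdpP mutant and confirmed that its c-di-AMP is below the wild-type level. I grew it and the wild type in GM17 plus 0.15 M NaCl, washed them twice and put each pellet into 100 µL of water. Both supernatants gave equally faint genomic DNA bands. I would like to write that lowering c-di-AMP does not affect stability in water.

Hold that sentence until you have repeated the test from a different broth. Both GM17 and NaCl can conceal this weakness, and two washes do not undo their effect on the cells. Use your present cultures only as inocula, at 1%, for unsalted glucose-yeast extract medium. Let both strains reach roughly OD600 0.5, then perform the same water treatment. Alongside them, grow the suppressor in that medium with your 0.15 M NaCl as a rescue control. Stronger release than the wild type, reduced by salt, would mean your original conditions masked the defect.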